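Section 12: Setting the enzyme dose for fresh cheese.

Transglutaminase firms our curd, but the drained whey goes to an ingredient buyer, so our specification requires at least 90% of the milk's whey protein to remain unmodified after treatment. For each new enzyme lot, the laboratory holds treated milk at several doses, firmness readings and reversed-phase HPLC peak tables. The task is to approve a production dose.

The customary choice is the highest dose whose whey peaks stay above 90% of the control. This can approve a failing dose, because peaks may grow while monomers decline, probably through co-elution of cross-linked products.

1. Include an identically heated enzyme-free control and unheated milk, so that enzyme and heat effects can be told apart.

2. Divide whey areas by the heated control's. Ratios clearly above one expose interference, while ratios near one may conceal loss.

3. Run every dose on non-reducing 4–20% SDS-PAGE with milk standards and calibrated densitometry. This is the deciding measurement, because it separates monomers from cross-linked products by size. Survival is treated monomer divided by control monomer.

4. Cross-check by Dumas nitrogen on pH 4.6, 0.45 µm filtrates, using protein nitrogen × 6.38 corrected for dilution. Examine the filtrates on a gel, since soluble cross-linked material also counts.

5. Approve a dose that gives adequate firmness and clears 90% survival by more than the measurement uncertainty. Repeat for each preparation, because true loss varies and may be negligible.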